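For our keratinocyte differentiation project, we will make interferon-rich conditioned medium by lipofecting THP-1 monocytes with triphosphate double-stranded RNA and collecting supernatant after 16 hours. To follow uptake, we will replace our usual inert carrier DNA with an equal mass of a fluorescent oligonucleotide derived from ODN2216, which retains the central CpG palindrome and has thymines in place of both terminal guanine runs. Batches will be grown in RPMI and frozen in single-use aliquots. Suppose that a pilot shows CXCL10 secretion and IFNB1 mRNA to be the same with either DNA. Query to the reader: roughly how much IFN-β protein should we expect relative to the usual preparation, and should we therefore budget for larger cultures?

Your main stimulus is the triphosphate RNA, which activates RIG-I and drives IFNB1 transcription within a few hours. Most of the interferon in a 16-hour harvest accumulates from that response. For the carrier to change the yield substantially, it would have to alter RNA delivery, add or suppress signalling, or interfere with making and secreting the protein.

An equal mass of DNA carries nearly the same phosphate charge, so the lipid-to-nucleic-acid charge ratio barely moves, even though a short oligonucleotide supplies many more molecules. Its length and dye could affect packaging, but a large change in delivery should have shown up in your IFNB1 mRNA.

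The ODN2216 ancestry deserves a look because the parent is a strong interferon inducer in plasmacytoid dendritic cells. That potency depends heavily on the guanine runs assembling into larger structures, and you have replaced both. The remaining palindrome can form a short duplex, but this is well below the length that efficiently activates cGAS, and THP-1 cells generally make little interferon through TLR9. Any residual contribution should be small beside the RIG-I response, as your pilot suggests.

CXCL10 alone could conceal a difference, since its response to interferon can saturate and it can also be induced directly by IRF3. However, IFNB1 mRNA is not subject to that downstream ceiling, and it matches too. Conversely, equal mRNA could conceal a general block in translation or secretion, but that should have lowered secreted CXCL10. A substantial shortfall would need a defect fairly selective for IFN-β protein, and nothing about this oligonucleotide points to one. Medium and freezing losses apply equally to both preparations.

Expect about the same amount of IFN-β protein as in your usual preparation, within normal batch variation, and do not budget for larger cultures. This is an inference from two complementary readouts, but I am fairly confident in it.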